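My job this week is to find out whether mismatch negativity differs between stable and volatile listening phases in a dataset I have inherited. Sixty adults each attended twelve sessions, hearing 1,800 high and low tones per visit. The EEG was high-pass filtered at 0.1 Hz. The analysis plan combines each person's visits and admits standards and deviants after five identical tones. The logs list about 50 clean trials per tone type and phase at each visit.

Twelve sessions per person means about 600 clean trials in each cell once I combine them. That settles how I should label the tones.

Demanding five identical predecessors causes trouble when a single, gently filtered session supplies only 50–60 trials per cell. The overall mismatch shows up, while its smaller change between phases can disappear into noise. With data like that, I would require only two predecessors and recover many discarded trials.

I can check my position with the standard error of one person's interaction, σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count. Fifty per cell gives about 0.28σ, whereas 600 gives about 0.08σ. I already have far better precision than relaxing the rule could bring to a single visit.

So I will follow the plan as written. I will pool visits under the five-tone rule, compute deviant minus standard within each phase, and test the stable-minus-volatile difference across participants, reporting its size and confidence interval.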